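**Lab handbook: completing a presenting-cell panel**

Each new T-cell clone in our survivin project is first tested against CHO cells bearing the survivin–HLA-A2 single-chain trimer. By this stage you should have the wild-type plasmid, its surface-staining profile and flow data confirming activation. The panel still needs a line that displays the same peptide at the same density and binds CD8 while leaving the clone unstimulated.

1. **Introduce V152E, numbered on the mature heavy chain.** Do not default to K66A. Published hotspots transfer poorly between peptides, so it may still stimulate, and it can cut surface expression despite the peptide linker. Avoid D227K/T228A, which removes CD8 binding.
2. **Transiently express it in the survivin trimer, adding other helix mutants if affordable.** Only a cognate construct can reveal lost recognition, and the evidence for V152E is too narrow to skip testing.
3. **Coculture for about three hours.** Require CD107a, IFN-γ and TNF all to match untransfected background, because impaired ligands can spare some responses.
4. **Retest in high-expressing stable clones matched to wild type.** Low density can hide residual activity. Include an irrelevant-peptide trimer when using TCR-like antibodies, which can cross-react on bright cells.
5. **Coexpress a nonstimulatory V152E trimer with a little wild-type agonist.** An enhanced response indicates preserved CD8 function, and also means that the mutant is not inert in mixtures.
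6. **Record the line as nonactivating for this clone only.** These assays do not measure binding, and the substitution may shift the peptide's conformation.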